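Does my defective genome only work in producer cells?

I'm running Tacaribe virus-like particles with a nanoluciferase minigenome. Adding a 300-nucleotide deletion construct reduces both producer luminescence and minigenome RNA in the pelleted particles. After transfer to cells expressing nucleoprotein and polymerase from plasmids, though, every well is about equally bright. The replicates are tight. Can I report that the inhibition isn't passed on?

Target brightness depends on the available replication machinery as well as on how much minigenome arrives. Overexpressing nucleoprotein and polymerase can therefore conceal inhibition despite reduced packaging, probably because the genomes no longer need to compete.

Before reporting, divide each supernatant between plasmid-free and supplemented cells. For each, calculate signal with your construct over signal without it. Rely on the plasmid-free ratio, provided its control dims with dilution and clearly beats background from producers lacking polymerase. Below one means carryover. Support for masking is still slim, and your paired ratios will test it.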